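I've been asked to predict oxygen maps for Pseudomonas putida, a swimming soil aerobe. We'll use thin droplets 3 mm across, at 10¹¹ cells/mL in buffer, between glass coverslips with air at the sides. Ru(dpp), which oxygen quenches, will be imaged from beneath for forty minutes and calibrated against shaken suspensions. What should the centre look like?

I'd be reading brightness through material that needn't stay distributed as it is in the standards. When a sample makes its own uneven mark on a signal, the calculation assigns that mark to the target. Fecal NMR has this trouble: broad humps, probably from macromolecules, differ between extracts and get counted as extra metabolite.

Here the uneven material would be the cells. E. coli in such droplets stop swimming once the centre is anoxic, then sediment and shade the dye, which reads as oxygen. I suspect P. putida will too, giving a spuriously aerated middle, though I don't know its uptake rate or how quickly it settles. Shaken suspensions wouldn't reveal that.

So I'll collect bright-field images throughout and inspect the bottom glass at high magnification. I'll look for a dense, immotile patch, with oxygen declining to about zero at its border, since cells could stop for other reasons. If I find both, I'll outline the patch in each frame, record it as inferred anoxic and convert only the motile shell. If no core forms, I'll convert the whole droplet.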